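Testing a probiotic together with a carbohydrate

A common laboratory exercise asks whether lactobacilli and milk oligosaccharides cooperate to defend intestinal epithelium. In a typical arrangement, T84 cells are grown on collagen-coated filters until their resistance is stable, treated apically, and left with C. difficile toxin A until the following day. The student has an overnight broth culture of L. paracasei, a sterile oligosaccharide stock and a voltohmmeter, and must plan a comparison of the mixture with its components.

The decisive choice is the starting bacterial density. Customary inocula can be a hundred times too high: cooperation may be strongest around 10⁵ cfu/mL and absent above 10⁷. Because this guidance has a narrow experimental basis, establish the optimum for each system.

1. Wash the bacteria free of MRS, which protects on its own.
2. Bracket 10⁵ with tenfold dilutions spanning 10³ to 10⁸ cfu/mL.
3. Apply each directly to cells, with and without oligosaccharides. Include oligosaccharides alone, at a concentration giving under 10% protection.
4. After two hours, add enough toxin to leave untreated filters at about 20% of baseline 20 hours later.
5. Express final TEER as a fraction of baseline, R. Calculate protection as 100 × (R_test − R_toxin)/(R_reference − R_toxin), using toxin plus 20% MRS as the reference.
6. Select and retest the density at which the mixture most surpasses its components' summed protection.

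Two familiar signs of culture health mislead here. Medium near pH 5 can accompany good protection, while normal resistance without toxin can conceal an overdose that shows only upon challenge.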